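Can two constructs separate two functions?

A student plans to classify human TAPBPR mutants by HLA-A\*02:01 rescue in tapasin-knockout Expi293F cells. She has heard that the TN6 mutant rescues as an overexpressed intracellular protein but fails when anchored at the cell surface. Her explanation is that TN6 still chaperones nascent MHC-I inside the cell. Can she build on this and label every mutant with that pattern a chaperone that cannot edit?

She can rely on the pattern, but her explanation is only one possibility. TN6 disrupts binding to folded MHC-I, yet weak residual binding might suffice when the protein is concentrated in the ER. Nor do the constructs isolate the effect of location: their transmembrane domains and tails differ, and their expression may differ too. Her label would assume the mechanism it claims to show.

An editing screen works without settling that mechanism. She should place each mutation in the TAPBPR luminal domain fused to the HLA-G transmembrane domain, since this chimera rescues as wild type and fails as TN6. With both controls and empty vector alongside, she reads surface HLA by flow cytometry 24 hours after transfection and calculates (mutant − vector)/(wild type − vector). Measuring total and surface TAPBPR keeps poor expression from being mistaken for inactivity.

She should identify editors with the chimera, confirm them by peptide exchange with purified ectodomains, and report intracellular rescue simply as restoration of surface MHC-I, leaving off the chaperone label.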